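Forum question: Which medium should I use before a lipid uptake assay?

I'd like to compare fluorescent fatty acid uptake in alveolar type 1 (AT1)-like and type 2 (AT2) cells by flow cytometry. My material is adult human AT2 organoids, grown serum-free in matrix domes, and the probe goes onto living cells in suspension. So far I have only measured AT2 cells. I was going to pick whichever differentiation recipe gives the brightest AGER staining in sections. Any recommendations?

Best answer: Adult AT2 organoids can turn on AGER without losing their Wnt activators or growth factors. Add a LATS inhibitor (try 10 µM TRULI) to complete expansion medium for seven days. Withdrawal plus inhibitor stains brightly, but can leave compact, vacuolated organoids that dissociate badly, so uptake might reflect injury. Allow up to thirty minutes in TrypLE at 37°C, pipetting and inspecting every four. Gate on AGER, since you will get AT2 cells mixed with largely transitional AT1-like cells. The viability benefit is unquantified, so pilot it by counting live AGER-positive singlets per dome.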